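A tool can change a measurement merely by being there, and its intended activity then gets the credit or blame.

In fly rescue experiments, the insertion that switches on a replacement gene in glia can itself worsen a mutant's overlong nerve cord, possibly by disrupting another gene. Substantially rescued animals may then resemble untreated mutants.

On peptide arrays, lost staining is taken to mean that an enzyme has removed phosphate. Yet a catalytically dead enzyme can also dim many spots, for unresolved reasons, so comparison with buffer alone can overcount the substrates.

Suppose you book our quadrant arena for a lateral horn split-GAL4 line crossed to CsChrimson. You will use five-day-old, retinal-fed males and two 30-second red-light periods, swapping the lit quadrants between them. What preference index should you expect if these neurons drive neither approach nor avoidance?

Answering "zero" assumes that everything used to activate the neurons is inert. The transgenes and light could instead create a hit, as the dead enzyme does, or conceal one, as the glial insertion can.

Be prepared for a positive score. Empty split-GAL4 flies carrying the effector can be reproducibly drawn to red light while empty conventional GAL4 flies are not. Neutral neurons then look attractive, and zero can mean avoidance. The evidence is limited and the cause unknown, so we cannot quote you an offset. Please bring both empty hemidrivers crossed to your effector stock, match rearing and retinal, and alternate genotypes throughout your booking. A neutral line should score whatever those flies score.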